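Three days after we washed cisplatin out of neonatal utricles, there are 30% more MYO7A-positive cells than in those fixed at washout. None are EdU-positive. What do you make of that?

My best bet is that injured hair cells lost MYO7A staining during treatment and regained it after washout, so you undercounted them at the first time point. The lack of EdU argues against proliferation, but does not by itself establish regeneration. I'd consider three explanations.

1. Existing hair cells recovered their staining. In neonatal cochlear explants, high-dose cisplatin can make MYO7A fade in intact cells, probably by inhibiting protein synthesis, and staining can return within a day of washout. Utricles may not behave the same way, so check. In the washout samples, look for intact nuclei in the hair cell layer with faint MYO7A, and add phalloidin to show their bundles or cuticular plates. A second marker such as POU4F3 can help, but might fade too. If hair cell nuclei stay constant while MYO7A counts rise, this is your answer.

2. New hair cells formed without dividing. Neonatal utricles are still adding hair cells from postmitotic precursors, and supporting cells can convert directly after damage, so this is a real possibility. Look for small, SOX2-positive cells with immature bundles, sometimes with a process reaching the basement membrane. SOX2 alone won't settle it, because type II hair cells also express it. A similar rise in untreated cultures would point to normal development.

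3. The counts are not comparable. These are different utricles, and a damaged epithelium can contract, raising density without adding cells. Measure macular area, count whole maculae or matched striolar and extrastriolar fields, and check that 30% exceeds the variation between animals.

Start by recounting your existing stacks blind, scoring nuclei and faint cells as well as bright ones, and rescan at high gain if needed. Next time, pair the two utricles from each animal across washout and day three, include untreated cultures at both times, and stain everything together. Keep EdU present throughout recovery, and confirm that it labels some stromal cells, since a short pulse or failed reaction could hide division.

If the increase holds up in structural counts, lineage tracing is the deciding experiment. Label supporting cells before cisplatin, for example with Plp1-CreER, and compare labelled hair cells in treated and untreated utricles. Until then, I'd describe it as an increase in MYO7A-positive cells without detectable proliferation.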